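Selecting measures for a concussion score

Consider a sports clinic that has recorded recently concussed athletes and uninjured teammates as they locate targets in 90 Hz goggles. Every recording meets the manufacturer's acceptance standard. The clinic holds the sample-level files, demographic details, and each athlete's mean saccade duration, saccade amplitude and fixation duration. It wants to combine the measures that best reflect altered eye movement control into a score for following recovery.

Before ranking any candidate, fit `measure ~ group + age + sex + percent_invalid`, where the last term is each athlete's percentage of invalid task samples, entered as a continuous slope. Report that slope and the group coefficients from fits with and without it, all with confidence intervals.

Ranking on raw differences can reward poor tracking. These goggles capture a saccade in roughly five samples, so tiny interruptions can shorten or split it, even when most accepted recordings lack less than 1% of their data. Injury may itself cause the interruptions, for instance through squinting. Adjustment is still needed, or the score could register recovery simply because the pupil has become easier to see.

Compare loss between groups by rank-sum test and plot each candidate against it. The groups must overlap in loss for adjustment to work. Where a few athletes dominate, repeat the fit without them.

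Favor measures whose group difference remains. Label the others as inseparable from tracking quality for now. They may still be real, because worse injuries could produce both more loss and altered saccades.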